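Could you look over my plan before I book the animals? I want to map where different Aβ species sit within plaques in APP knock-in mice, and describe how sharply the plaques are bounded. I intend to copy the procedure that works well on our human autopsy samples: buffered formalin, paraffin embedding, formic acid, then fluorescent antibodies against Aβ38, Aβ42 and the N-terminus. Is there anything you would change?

What stands out is a human protocol being applied to rapidly formed mouse plaques. In knock-in mice, paraformaldehyde followed by formic acid can blur plaques and smear or erase Aβ38, and buffered formalin probably does likewise. Perfuse with PBS, then immediately immerse the brains for one day in Bouin's or Davidson's fluid, which gives solid plaques. Keep your retrieval and antibodies. Because the evidence is qualitative, put one hemisphere from a few mice in paraformaldehyde and compare edges and Aβ38 at identical settings. Do not interpret any diffuseness as biology until you have made that comparison.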